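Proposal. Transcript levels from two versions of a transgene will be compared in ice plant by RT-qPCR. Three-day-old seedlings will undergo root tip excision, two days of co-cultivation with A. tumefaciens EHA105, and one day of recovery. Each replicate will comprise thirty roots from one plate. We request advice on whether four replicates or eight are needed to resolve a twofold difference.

Review. The replicate number rests on an unstated premise, that the organ operated on is the one that will respond. A procedure can boost a response that occurs somewhere else, possibly because tissues vary in susceptibility, and replication cannot recover a signal that was left out of the tube. Even eight root pools could sit at the detection limit and make unequal constructs seem alike.

Excision does improve transformation by EHA105, but the expression is predominantly in cotyledons, and roots are negative by GUS staining. Please redefine a replicate as one plate's pooled cotyledons, blotted and frozen after recovery. Divide the target mass by the weight of a spare pair to set the pool size, expecting about three quarters of pairs to express. Verify the organ with intron-containing GUS, and then choose the replicate number from the variance among pilot cotyledon pools.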